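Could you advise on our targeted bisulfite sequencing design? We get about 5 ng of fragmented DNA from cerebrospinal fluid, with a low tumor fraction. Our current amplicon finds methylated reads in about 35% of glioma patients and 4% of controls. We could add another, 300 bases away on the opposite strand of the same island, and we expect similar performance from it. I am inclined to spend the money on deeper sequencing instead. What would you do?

I would try the second amplicon. Deeper sequencing cannot find templates that never entered the tube. The new amplicon samples other molecules, because fragmentation separates the sites and conversion separates the strands, so it may find many patients you now miss.

For planning, independence gives U = 0.35 + 0.35 − 0.35 × 0.35, or about 58%. Allow for shared shedding with M + k(U − M), where M is the better single rate and k starts at 0.7. That predicts about 51% sensitivity. The same arithmetic raises false positives from 4% to nearly 7%.

Keep both amplicons short and run them on everyone. Accept either as positive, retain the stronger signal, and score the island once.

The 0.7 is borrowed from sparse urine evidence, so pilot real spinal fluid. Use the observed combined rate C to estimate k = (C − M)/(U − M), and bootstrap patients for an interval. Adopt the amplicon if the extra detections justify the extra false calls, then recheck your threshold against your target specificity.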